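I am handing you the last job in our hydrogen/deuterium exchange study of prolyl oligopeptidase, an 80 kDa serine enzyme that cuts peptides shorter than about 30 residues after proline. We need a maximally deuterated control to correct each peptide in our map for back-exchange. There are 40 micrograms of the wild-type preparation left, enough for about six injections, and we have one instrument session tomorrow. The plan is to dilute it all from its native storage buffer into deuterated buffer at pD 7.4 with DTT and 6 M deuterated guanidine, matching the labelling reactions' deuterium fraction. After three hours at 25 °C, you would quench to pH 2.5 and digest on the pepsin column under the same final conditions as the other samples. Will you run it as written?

A maximally deuterated control must expose every amide while leaving the chain intact, so that pepsin produces the same peptides as in the map. Guanidine at neutral pD usually achieves this because an ordinary protein does nothing to its neighbours as it unfolds. This sample is an active wild-type peptidase, entering denaturant from its native state at a pD where it works well.

The routine objections carry little weight. Three hours at 25 °C is ample for unfolded amides to exchange, DTT limits disulfide formation, and the deuterium fraction is matched. Guanidine could impair pepsin, but the final quench and digestion conditions are the same as for the other samples.

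Self-digestion seems at first to be excluded by the 30-residue limit. However, from general knowledge of this enzyme, that limit comes from restricted access to a buried active site. It protects folded proteins well, but gives less assurance for flexible stretches of an unfolding chain. During mixing, molecules that are still active may briefly coexist with unfolded ones whose prolines are exposed. Cleavage there would deplete mapped peptides and change the pepsin products, leaving parts of the map without a correction.

Guanidine at 6 M may well destroy activity too quickly for this to matter, so autolysis is a plausible risk and far from a certainty. Yet nothing stated establishes how fast the enzyme unfolds, and committing all 40 micrograms would make any loss irreversible. Shortening the incubation would not help, since the vulnerable period is at the beginning. Blocking the active site beforehand would cover that period, and a reversible inhibitor should leave on unfolding without altering peptide masses or final deuteration.

The protocol will therefore not be run quite as written. The enzyme should be preincubated with an excess of a tight, reversible inhibitor such as Z-Pro-prolinal before it meets guanidine, keeping the deuterium fraction unchanged. Only one injection's worth should be prepared initially, timed for the start of the session, with the remainder committed once that injection shows the mapped peptides are recovered.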